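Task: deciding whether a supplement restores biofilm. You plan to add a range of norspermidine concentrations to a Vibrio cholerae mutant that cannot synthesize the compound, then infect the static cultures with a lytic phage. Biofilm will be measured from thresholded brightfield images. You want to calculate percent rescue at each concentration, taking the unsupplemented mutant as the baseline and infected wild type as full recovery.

Check the baseline first. With one lytic phage at least, some biofilm-defective V. cholerae mutants form aggregates that wild type does not, and these need no VPS matrix polysaccharide. If your mutant does so and they are counted, the rescue calculation would be distorted.

Include infected ∆vpsL wells and examine their masks across the run. A near-zero score needs no correction. For an appreciable score, set an object-area ceiling that drops their aggregates and preserves wild-type biofilms, and use it at every concentration. Failing that, label matrix. Calculate rescue once the null reads near zero and wild type still registers.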